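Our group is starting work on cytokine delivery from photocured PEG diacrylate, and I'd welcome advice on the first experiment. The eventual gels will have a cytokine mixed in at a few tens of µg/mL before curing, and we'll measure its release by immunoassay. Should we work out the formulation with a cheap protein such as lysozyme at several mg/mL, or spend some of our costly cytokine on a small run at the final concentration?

Spend the cytokine. Concentrated lysozyme comes out of 575 Da PEG diacrylate completely, yet dilute TGF-β1 and IL-4 cured into 4 kDa gels with Irgacure 2959 yield less than 2% detectable release into PBS. The cheap run could therefore approve a formulation that delivers almost nothing. With another cytokine or initiator, treat that as a risk your first run must check.

I would proceed in this order.

1. Make a handful of gels at the true dose, and assess what emerges by immunoassay and by a cell response.
2. Split some cytokine solution four ways. Leave one portion alone, illuminate one, add initiator to one in the dark, and give the last both. A drop in just the last implicates curing, while no drop leaves tethering or trapping possible.
3. Send a dilute spike through your buffer, plasticware and storage to measure what handling costs you.
4. If the cure or gel looks responsible, cure empty gels, wash them and soak the cytokine in. Run these beside the originals in the same medium.

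Keep the cytokine in the precursor only if those gels release enough active protein for your purpose.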